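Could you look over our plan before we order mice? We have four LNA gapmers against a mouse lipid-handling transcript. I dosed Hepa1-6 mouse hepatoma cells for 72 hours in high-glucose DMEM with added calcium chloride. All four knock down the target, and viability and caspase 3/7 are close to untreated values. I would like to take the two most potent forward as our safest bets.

Retest in galactose first. Glucose lets hepatoma cells survive mitochondrial injury through glycolysis, so hepatotoxic gapmers can look harmless despite good knockdown. Use glucose-free DMEM with 10 mM galactose, 10% FBS and 9 mM added CaCl₂, alongside matched glucose medium. Titrate to 2–3 µM for two to five days. Divide background-subtracted signals by those of oligo-free cells in the same medium. Provided untreated cells stay healthy and known toxic and tolerated gapmers separate, flag dose-dependent death or caspase activation. Evidence with gapmers is thin, so those controls must validate your line.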